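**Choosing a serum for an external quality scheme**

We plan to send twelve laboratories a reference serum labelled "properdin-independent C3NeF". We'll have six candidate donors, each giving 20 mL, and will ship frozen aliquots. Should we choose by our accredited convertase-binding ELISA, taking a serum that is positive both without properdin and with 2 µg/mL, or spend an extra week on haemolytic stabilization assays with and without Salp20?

**Best answer**

Your label promises activity, while the first option records only whether binding survives one low dose of a possible inhibitor. Any cutoff hides the losses that occur above it, so a heavily affected sample can pass alongside a barely affected one.

Your properdin dose is below the circulating level, and most properdin-inhibited C3NeFs remain positive at it, going by the few described. Competition with properdin may explain their behaviour, but that is unproven. Ship one, and laboratories using whole-serum functional assays will report a negative and be marked wrong.

Spend the week, because a serum can pass both ELISA conditions without being independent. Mix each candidate 1:1 with normal serum and follow convertase decay under C5 blockade, with and without Salp20 at 6.25 µg/mL of undiluted serum. Express lysis as a ratio to matching pooled normal serum, and give each condition its own cutoff, the healthy-donor mean plus three standard deviations. Choose a donor who exceeds both, confirm with purified immunoglobulin, and enclose a properdin titration of binding as supporting evidence.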